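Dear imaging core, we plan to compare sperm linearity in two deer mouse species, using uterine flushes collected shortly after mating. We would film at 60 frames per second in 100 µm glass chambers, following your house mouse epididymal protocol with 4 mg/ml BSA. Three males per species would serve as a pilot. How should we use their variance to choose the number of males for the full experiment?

Before using that variance, consider that our protocol is moving to cells that have passed through different fluids. An additive that keeps one kind of cell from adhering need not protect another. Cells that are pinned but active can then enter the average with almost no forward progress, and the spread between samples partly reflects how many were pinned.

Here that would pull linearity down, and any variation in sticking between males would enter your power calculation. Worse, if one species sticks more, extra males would only make you more confident of a false difference in swimming.

I don't know whether deer mouse sperm behave this way, but house mouse sperm give good reason to look. Freshly ejaculated, around 75% catch on glass by the head even with BSA present, against under a tenth of epididymal sperm. Accessory gland secretions are probably responsible.

So book a surface test first. Dip warm, clean slides and coverslips in molten 0.5–1% agarose, drain and dry them, and rehydrate the assembled chambers with medium at 37°C. Film fresh flushes from each species on coated and bare glass. A usable coating should leave no more than about one motile sperm in ten attached, without weakening the beat. Run the pilot on a surface that passes, at a fixed interval after mating, and estimate the variance from free tracks.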